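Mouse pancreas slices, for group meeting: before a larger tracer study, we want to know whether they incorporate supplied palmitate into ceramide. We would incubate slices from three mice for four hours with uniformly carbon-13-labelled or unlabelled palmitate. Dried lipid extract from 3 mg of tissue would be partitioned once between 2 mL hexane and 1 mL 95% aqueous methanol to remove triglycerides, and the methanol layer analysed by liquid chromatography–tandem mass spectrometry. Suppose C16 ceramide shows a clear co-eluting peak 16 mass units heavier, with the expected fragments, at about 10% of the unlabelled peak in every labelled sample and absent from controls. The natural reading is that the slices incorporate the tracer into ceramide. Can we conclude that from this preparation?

So we need ceramide to reach the layer we analyse, the heavy peak to be labelled ceramide, and the label to have got there during incubation.

The partition is where I'd hesitate first, since we're discarding hexane and ceramide is quite greasy. But it has two hydroxyls and an amide, which favour the methanol far more than anything on a triglyceride does. We may lose some, yet the supposed result already shows ceramide in that layer. Labelled and unlabelled molecules also partition essentially identically, so losses won't create the heavy peak or shift the 10% ratio. The same goes for ion suppression, because they co-elute.

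Could something else sit 16 units higher? Natural carbon-13 won't put sixteen heavy atoms into a 34-carbon molecule at any detectable level. An extra oxygen adds a nominal 16, but a hydroxylated ceramide should shift in retention and appear in the unlabelled-palmitate controls too. Ours co-elutes, fragments correctly and is absent from those controls.

What about leftover tracer? Free palmitate will probably reach the methanol, but it has a different mass and retention time. Joining it to sphingosine means making an amide bond, which won't happen appreciably during ordinary drying and partitioning. An adduct formed in the source wouldn't be expected to match both ceramide's retention and its fragments.

And is 16 the right shift? Yes, one intact palmitate contributes sixteen carbons whether it becomes the acyl chain or part of the sphingoid backbone. Either counts as incorporation, so our question doesn't depend on which route it took, and we're not claiming a synthesis rate.

With that result in all three mice, we can conclude that the slices incorporate supplied palmitate into C16 ceramide. I'd go ahead with the preparation as planned.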